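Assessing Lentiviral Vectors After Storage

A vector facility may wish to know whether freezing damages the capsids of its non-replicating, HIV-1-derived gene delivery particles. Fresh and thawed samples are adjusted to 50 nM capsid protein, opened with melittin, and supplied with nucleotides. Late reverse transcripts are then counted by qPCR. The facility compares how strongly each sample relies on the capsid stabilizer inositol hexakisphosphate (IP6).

Good DNA yield does not validate the melittin dose. Below roughly 2.5 µg/mL, late products can form without added IP6, perhaps because remaining envelope supports the core, so the assay understates the requirement. Before comparing storage conditions, test 1–20 µg/mL, with 10 as the initial candidate, both with and without 40 µM IP6. Select a dose at which the ratio of supplemented to unsupplemented late DNA levels off high while supplemented yield stays strong. The threshold rests on limited evidence and should be established for each preparation.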